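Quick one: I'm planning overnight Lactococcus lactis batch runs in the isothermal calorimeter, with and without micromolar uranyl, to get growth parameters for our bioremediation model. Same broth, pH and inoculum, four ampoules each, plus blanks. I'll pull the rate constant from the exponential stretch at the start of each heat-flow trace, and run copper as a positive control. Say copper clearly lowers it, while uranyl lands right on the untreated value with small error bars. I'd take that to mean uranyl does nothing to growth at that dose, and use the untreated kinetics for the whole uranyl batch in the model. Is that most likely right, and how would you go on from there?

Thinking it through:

The usual expectation is that a toxic metal slows exponential growth, so an unchanged rate beside a working copper control would mean no effect. Insensitivity of the instrument is unlikely if copper responds, and the blanks and tight replicates make baseline artefacts a small concern. The harder question is whether uranyl could alter the batch substantially while leaving its beginning untouched.

There is a plausible route. At the starting pH, much of the uranyl will be bound to phosphate, carbonate and organic components of the broth, or precipitated. Lactococcus then produces lactic acid, and the falling pH and rising lactate change which uranium species are present and potentially how much reaches the cells. Matching the initial pH does not control this. Uranium associated with the cells may also take time to do harm, or matter only once they must spend energy resisting acid. Copper has different chemistry and targets, so its early effect says little about when uranyl should act.

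The fitted constant has a blind spot as well. It measures how quickly heat flow multiplies while nutrients are plentiful and acid is scarce. It does not measure when growth slows or how much biomass is finally made. Cultures could therefore share an initial slope and still differ in peak height, late growth and yield. Small error bars would not help, because they describe only the stretch that was fitted.

The result would support an unchanged early growth rate, but extending that to the whole batch is unsafe. A later effect is a serious possibility, although its size cannot be predicted here. Run the experiment as planned, then compare the complete traces, including peak, decline and cumulative heat, and measure final biomass in the ampoules, since heat can continue without growth. Use the untreated kinetics throughout only if both agree, and otherwise fit the later phase and yield separately for uranyl.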